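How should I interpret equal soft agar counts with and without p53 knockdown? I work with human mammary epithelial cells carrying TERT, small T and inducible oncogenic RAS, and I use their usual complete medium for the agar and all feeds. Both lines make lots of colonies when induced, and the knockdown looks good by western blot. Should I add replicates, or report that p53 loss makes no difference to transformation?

Change the first three days of the assay before doing either. Complete mammary medium usually contains EGF, insulin and hydrocortisone, which together can allow abundant colonies despite functional p53. They may remove the stress that would engage it. More replicates will not lower that background.

Rinse the cells in supplement-free medium. Prepare the base agar, cell layer and liquid overlay with RAS inducer but without any of the three supplements. On day 3, feed with all three at their normal concentrations plus inducer. Continue complete feeds with fresh inducer every two to three days and score at roughly three weeks. The early gap should hold back the controls much more than the knockdown.

The duration comes from one tamoxifen-activated system and has not been optimized, so pilot it beside your current schedule, including uninduced wells. If controls still flourish, check for pituitary extract or serum, extend the gap and verify their p53 signaling. If nothing grows, check viability and shorten it. Mention the transient deprivation when you report the result, since surviving that stress may contribute to the difference.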